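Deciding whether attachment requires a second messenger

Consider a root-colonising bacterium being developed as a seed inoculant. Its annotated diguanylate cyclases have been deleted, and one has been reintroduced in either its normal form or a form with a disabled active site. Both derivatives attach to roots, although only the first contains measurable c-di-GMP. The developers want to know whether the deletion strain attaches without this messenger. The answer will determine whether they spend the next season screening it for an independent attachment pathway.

Most people would first let the disabled-enzyme strain represent the deletion host and conclude that attachment needs no c-di-GMP. Yet the host may hold almost wild-type amounts, which fall below detection only when dead cyclase is expressed. The dead protein might also affect attachment itself. The screen would then be run in a strain that still contains the messenger.

Measure both attachment and c-di-GMP in four matched cultures: empty-vector wild type, and the deletion host with empty vector, active enzyme or disabled enzyme. Keep inducer, antibiotics and growth phase constant. For each readout, subtract the empty-vector host's value from each enzyme strain's value. Active minus disabled addresses only dependence on catalysis.

If the host retains a pool, seek pseudogenes with intact catalytic domains after premature stops. Test them by expression, delete the active ones and reassess attachment against the immediate parent. Even a nondetect sets only an upper bound, so confirm with a reporter on roots.

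These effects rest on sparse, mixed evidence. Check the empty-vector host before committing to the screen.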